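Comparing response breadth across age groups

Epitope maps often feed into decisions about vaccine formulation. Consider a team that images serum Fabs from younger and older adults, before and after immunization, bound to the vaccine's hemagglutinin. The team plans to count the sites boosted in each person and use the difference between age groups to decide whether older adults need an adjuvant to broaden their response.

First map both bleeds separately on hemagglutinins from each group's earlier exposures, as well as on the vaccine protein. Compare time points within each antigen, and count every site that gained on any of them once. Vaccination can recall antibodies whose Fabs bind the vaccine protein too weakly to be imaged but remain attached to an older strain. Because exposure history varies with age, such omissions could masquerade as a narrower response. Evidence on how often this happens is scant, so confirm added sites by competition with paired sera before deciding on an adjuvant.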